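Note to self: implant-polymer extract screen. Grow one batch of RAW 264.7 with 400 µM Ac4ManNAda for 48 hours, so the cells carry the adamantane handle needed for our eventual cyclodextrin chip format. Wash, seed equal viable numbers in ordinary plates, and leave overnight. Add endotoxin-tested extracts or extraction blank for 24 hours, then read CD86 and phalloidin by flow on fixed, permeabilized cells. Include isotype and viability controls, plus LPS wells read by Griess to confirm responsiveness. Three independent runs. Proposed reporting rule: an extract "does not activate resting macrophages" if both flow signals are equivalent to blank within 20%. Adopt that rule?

The rule speaks of resting macrophages, but every cell in the screen will have spent 48 hours in 400 µM of a modified sugar. Are those cells interchangeable with untreated RAW 264.7? The treatment is meant to put a bulky hydrophobic group on surface sialic acids, which participate in immune regulation, and peracetylated sugars at this concentration can also stress cells. Either effect could shift CD86 or actin. Washing and an overnight rest cannot be assumed to reverse that, especially when the handle is intended to persist.

Would I notice? The extraction blank uses the same labelled cells, so any raised baseline would appear on both sides of the comparison. An activating extract might then add less than 20% and pass. Three independent runs would simply reproduce the problem.

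Other explanations are better covered. Endotoxin testing addresses contamination, equal viable seeding and viability controls address cell loss, and isotypes give a measure of nonspecific staining. None shows that the starting cells are resting.

Does LPS settle it? Griess measures nitrite, and activation is not a single quantity that all markers report together. Cells could still induce nitric oxide production strongly while CD86 and F-actin have little room left to rise. The positive control needs to move the signals on which the claim rests.

I will not adopt the rule yet. First I will run one comparison of labelled and vehicle-treated cells from the same culture, on the same schedule, each given blank or LPS and read for CD86 and phalloidin. If the baselines agree within the 20% margin and both markers show clear, comparable responses, I will adopt it, naming the cell line and markers. If labelling shifts the baseline or compresses the response, I will screen on unlabelled cells and treat the labelling conditions as a separate problem for the chip.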